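A locking score near zero seems to say that a neuron ignores rhythmic stimulation. Yet it may fire faithfully at two opposite points in each cycle, which cancel when averaged.

Similarly, the protein DLC1 can block activation of the signal Rho at a cell's underside, while an extract of whole cells shows no loss. Both measurements merge parts that behave differently.

Exercise.

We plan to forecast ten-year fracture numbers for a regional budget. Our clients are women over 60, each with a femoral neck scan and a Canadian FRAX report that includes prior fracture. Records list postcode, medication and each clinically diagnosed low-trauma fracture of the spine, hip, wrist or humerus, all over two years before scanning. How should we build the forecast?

Solution. One input covers unlike histories, and a shared value understates whichever part stands out. FRAX's "yes" is the whole-cell extract, and women with vertebral or repeated fractures are the hidden region. Simply summing the reports would underfund their care. Nothing cancels here, as it does in the neuron, and FRAX cannot be rerun by site, so we need empirical corrections.

Even with bone density entered, multiply major osteoporotic fracture probability by 1.3 for a clinical vertebral fracture or at least two fractures, once only if both apply. Multiply hip probability by 1.7 for at least two fractures. Leave a lone hip, wrist or humerus fracture unadjusted. Then sum each outcome's probabilities to estimate how many women will have that fracture.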